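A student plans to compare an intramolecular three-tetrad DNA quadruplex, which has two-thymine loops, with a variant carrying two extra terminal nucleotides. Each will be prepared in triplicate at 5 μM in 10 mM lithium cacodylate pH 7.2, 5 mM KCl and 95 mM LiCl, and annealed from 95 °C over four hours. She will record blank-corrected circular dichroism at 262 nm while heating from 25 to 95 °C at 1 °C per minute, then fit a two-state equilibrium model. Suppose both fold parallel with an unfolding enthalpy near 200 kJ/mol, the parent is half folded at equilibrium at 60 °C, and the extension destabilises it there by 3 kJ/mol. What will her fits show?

A two-state fit gives true equilibrium values only if folding keeps pace with heating, and some quadruplexes lag badly. That is mainly a problem for multistranded or very slowly rearranging structures, however. A small intramolecular fold with short loops should relax in roughly seconds to tens of seconds near its midpoint, so any lag at 1 °C per minute will be small and similar for both sequences.

At 60 °C the parent's unfolding free energy is zero and the variant's is −3 kJ/mol, leaving the variant about 25% folded. The unfolding entropy is approximately 200/333 = 0.60 kJ/mol/K, so the midpoint falls by 3/0.60, or about 5 °C. Each transition spans roughly 20 °C between 90% and 10% folded, leaving ample baseline at both ends of the scan.

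Her fits will show two sigmoidal losses of the positive 262 nm signal, with midpoints near 60 °C for the parent and 55 °C for the variant, enthalpies near 200 kJ/mol, and a clearly resolved destabilisation of about 3 kJ/mol.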